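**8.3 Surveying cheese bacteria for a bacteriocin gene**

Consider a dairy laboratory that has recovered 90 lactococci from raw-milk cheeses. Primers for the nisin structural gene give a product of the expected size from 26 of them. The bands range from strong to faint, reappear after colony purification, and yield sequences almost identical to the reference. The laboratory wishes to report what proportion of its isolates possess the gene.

Establish how abundant the gene is relative to the chromosome before counting any isolate. A carrier has roughly one or more copies per genome, yet PCR can detect a thousandth of that or far less. Such traces may survive five single-colony passages and give perfect Sanger matches.

Using equal amounts of DNA from early purified cultures, perform replicate qPCRs for the nisin gene and single-copy *tuf*. Include a verified carrier, a noncarrier and an extraction blank, and inspect melting curves. For each assay, plot Cq against log10 template and obtain E = 10^(−1/slope). Then calculate

R = E_nisin^ΔCq_nisin / E_tuf^ΔCq_tuf,

where ΔCq is the carrier's Cq minus the isolate's.

On a logarithmic plot, count isolates clustering near R = 1 or above, and list those around 0.001 or below as trace signals. Anything between requires testing several colonies. These boundaries rest on limited evidence, so check that levels hold over about five passages, and sequence representative and doubtful genomes. Examine both assemblies and raw reads, expecting recognizable flanking DNA and depth comparable to or above the chromosome's.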